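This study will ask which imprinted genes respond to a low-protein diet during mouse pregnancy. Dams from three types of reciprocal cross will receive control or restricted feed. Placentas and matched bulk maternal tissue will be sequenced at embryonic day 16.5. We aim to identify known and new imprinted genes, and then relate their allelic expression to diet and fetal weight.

Novel autosomal genes with maternal bias will be classed as unresolved by default, however well they pass correction and filtering. In late mouse placenta, bulk correction leaves strong maternal bias in some genes expressed by maternal cells adjoining invasive trophoblast. This probably reflects contamination, without ruling out imprinting of individual genes. Including them could turn a dietary response in the dam into an apparent change in fetal imprinting.

Bias will be one strain's allele fraction under maternal inheritance minus that under paternal inheritance. We will subtract c × r, the contaminating fraction estimated from genes expected to be 1:1 multiplied by the gene's genotype-matched maternal-to-fetal expression ratio. The X chromosome will be analysed apart.

After filtering, we will compare the parental balance of novel and validated calls and consult a stage-matched cell atlas. New calls will enter ordinary validation if they are balanced and undetected in maternal cells. Otherwise, we will attempt allelic assays in purified trophoblast for any that matter. The diet and fetal weight models will exclude every unresolved gene until its bias is shown to be fetal.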